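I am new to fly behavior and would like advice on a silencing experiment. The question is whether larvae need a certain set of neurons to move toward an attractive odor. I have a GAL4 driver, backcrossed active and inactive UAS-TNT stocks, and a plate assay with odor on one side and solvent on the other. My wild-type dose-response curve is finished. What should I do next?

Larvae carrying active UAS-TNT can show weakened odor attraction even with no driver present. This can apparently persist after backcrossing and at a dose on the wild-type plateau, so comparing active with inactive TNT may blame your neurons for a property of the stock. The evidence covers just one odorant and assay, which is why you need your own pilot.

Cross each TNT stock to both the driver and the background strain. Repeat your dose curve with the three unsilenced genotypes, watching active TNT alone most closely. Commit to the lowest dose at which all are strongly and equally attracted.

Next, test all four together, with about 20 plates of 50 larvae each. Score plates as (odor count − solvent count)/(their sum). After a two-way ANOVA on driver and TNT form, require silenced larvae to differ from both driver with inactive TNT and active TNT alone. Report the interaction contrast with its confidence interval.

Finally, check an unrelated driver, seek confirmation without TNT, and limit your claim to that dose.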